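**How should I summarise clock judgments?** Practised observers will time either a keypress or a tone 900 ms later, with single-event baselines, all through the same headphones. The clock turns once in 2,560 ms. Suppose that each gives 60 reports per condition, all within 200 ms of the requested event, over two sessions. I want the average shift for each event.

**Best answer.** Headphone lag is what people usually ask about, but a fixed lag drops out because your baselines use the same equipment.

I would ask instead whether the summary blends different sorts of response, since a few huge errors can look like a modest shift throughout. In two-event tasks, reports of the wrong event do just that, imitating perceptual binding.

Such reports would have to land near the other event. Under your supposition, every report is at least 700 ms away from it, so they can't be supplying your shift.

Ordinary means will do. For each observer and event, subtract the mean baseline error from the mean paired error, then report both group shifts with confidence intervals.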